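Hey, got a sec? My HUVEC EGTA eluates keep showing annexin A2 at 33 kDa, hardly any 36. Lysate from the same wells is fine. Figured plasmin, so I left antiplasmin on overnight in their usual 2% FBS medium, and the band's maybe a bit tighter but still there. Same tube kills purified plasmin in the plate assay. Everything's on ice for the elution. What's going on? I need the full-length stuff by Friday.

Most likely two proteases are clipping it during culture, so eluting on ice won't help. Plasmin and a chymotrypsin-like activity, probably from the serum even at 2%, can both give about 33 kDa. Blocking either leaves the other cutting, which fits your tighter band. Cell-bound plasmin can also escape antiplasmin, which your plate assay doesn't test, and old clipped protein may linger.

I'd set up these conditions today:

- Strip your main batch with 10 mM EGTA in calcium- and magnesium-free Hank's for 20 minutes at 4°C. Return it to the usual medium overnight with both fresh chymostatin (30 µM) and antiplasmin (0.66 µM). Keep some wells unstripped in case the cells lift or recover slowly.
- The pair isn't guaranteed with your cells and serum, so run untreated and single-inhibitor wells alongside.
- As backups, try chymostatin with aprotinin (200 KIU/mL) and tranexamic acid (1 to 5 mM) to cover bound plasmin, or with plasminogen-depleted serum. Add GM6001 (10 µM) to one well to check for a metalloprotease.
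- Without chymostatin, strip and use 4 to 6 hours serum-free with growth supplements and aprotinin, since HUVECs dislike longer starvation.

Elute with aprotinin and AEBSF in the buffer, since EGTA won't stop serine proteases, and boil an aliquot immediately. If that aliquot is intact but the rest isn't, the clipping is happening in the tube.

Blot tomorrow beside lysate with a C-terminal antibody, resolving 30 to 36 kDa well, and use whichever condition restores 36 kDa. As insurance for Friday, order recombinant annexin A2 now or enrich it from your lysate by calcium-dependent phospholipid binding, provided it doesn't have to be the surface pool.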